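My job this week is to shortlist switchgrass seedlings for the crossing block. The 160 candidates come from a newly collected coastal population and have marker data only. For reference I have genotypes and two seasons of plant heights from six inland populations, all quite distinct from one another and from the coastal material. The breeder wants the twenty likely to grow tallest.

What must my validation imitate? No coastal plant has a height, so I need to hold out entire populations and score within each. Random splits could make a harmful model look equivalent. My starting point will be genomic BLUP with the overall mean as its sole fixed effect. Adding population labels would probably weaken even the ordering among coastal seedlings, and fixed principal components carry a smaller chance of a much larger loss. Published experience isn't uniform, so I'll run both through those holdouts and keep either only if it reliably wins.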